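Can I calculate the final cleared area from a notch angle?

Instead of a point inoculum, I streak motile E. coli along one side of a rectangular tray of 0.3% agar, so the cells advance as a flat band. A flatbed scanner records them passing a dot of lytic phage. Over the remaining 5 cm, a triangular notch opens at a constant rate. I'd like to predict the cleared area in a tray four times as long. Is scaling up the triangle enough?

Scaling will probably overestimate it badly. Your band follows a gradient that it makes by consuming attractant. Inside the notch the consumers have died, so the gradient gains a sideways component that guides both shoulders inward. They can meet in a lagging cusp, after which a confined infection moves with the band and leaves just a thin trail. Starting from a line doesn't remove that mechanism.

Closure can take on the order of 15 cm and a day or more, though you must measure that for your geometry. Use a tray about 24 cm long, cover the agar with mineral oil against drying, and scan for roughly 48 hours. Subtract each scan from the next to distinguish the moving band from later lysis behind it. Plot notch width at the band, and accept a steady state when it levels off and the infection advances as fast as the band.

If you simulate first, give nutrient and attractant their own equations and use about 1/CV² infection stages, CV being the latent period's standard deviation divided by its mean. A shared resource or a single exponential stage can falsely preserve your triangle.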